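A separations chemist would naturally assume that a purified metabolite is what the animal excreted. Yet an amino compound in beetle droppings turns spontaneously into a hydroxy compound during purification. The inflated product makes it seem that an enzyme removed the nitrogen.

Similarly, a shortened protein can decay during hours in cold cell extract, possibly through the proteasome, the cell's protein shredder. It then captures little of its partner, and the deleted region looks essential. In both cases, I notice, changes during handling pass for biology.

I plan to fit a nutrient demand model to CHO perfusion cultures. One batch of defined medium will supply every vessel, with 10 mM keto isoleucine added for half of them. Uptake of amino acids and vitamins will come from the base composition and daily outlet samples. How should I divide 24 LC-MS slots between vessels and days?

My feed, like those extracts, has time to react before it is used. The ingredient known to suffer is riboflavin: keto isoleucine can deplete it in fresh medium, while thiamine holds steady. My model would call that loss demand. With an assumed inlet of 1.0, a true inlet of 0.4 and an outlet of 0.2, every replicate would overstate uptake fourfold.

So the outlets can't have all the slots. I'll reserve eight to measure riboflavin against a labelled standard in both finished media, fresh and after a cell-free imitation of storage and culture, in duplicate. The other sixteen will be spread evenly across vessels. Each uptake will use its own measured inlet, with chemical loss inside the vessel subtracted.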